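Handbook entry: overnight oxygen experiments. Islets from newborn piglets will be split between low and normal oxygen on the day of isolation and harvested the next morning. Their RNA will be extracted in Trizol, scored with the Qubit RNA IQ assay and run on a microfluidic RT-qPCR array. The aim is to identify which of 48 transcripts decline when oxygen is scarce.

Samples are usually cleared on IQ, but in these islets that score can pass severely degraded RNA.

1. Treat every extract as degraded until tested, because heavy breakdown is expected through culture day 1.
2. Measure the RNA integrity number (RIN) by electrophoresis before making cDNA. Limited evidence links low RIN despite acceptable IQ to poor amplification, which could resemble a decline.
3. Keep this screen until IQ has reliably flagged degraded extracts of ours, since intact ones cannot test it.
4. Load the array only if both oxygen groups have adequate, similar integrity.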